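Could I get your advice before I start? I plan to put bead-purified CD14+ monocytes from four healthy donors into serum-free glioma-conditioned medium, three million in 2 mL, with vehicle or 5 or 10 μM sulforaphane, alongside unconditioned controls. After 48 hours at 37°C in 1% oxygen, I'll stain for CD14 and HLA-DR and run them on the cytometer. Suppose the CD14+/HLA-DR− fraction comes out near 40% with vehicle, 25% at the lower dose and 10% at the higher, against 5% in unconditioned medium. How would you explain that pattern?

I'd read that as sulforaphane preventing, in a dose-dependent way, the shift toward a monocytic suppressor-like phenotype that the glioma medium induces. The medium adds 35 percentage points over background, and the two doses remove roughly 40% and 85% of that increase.

The biology fits. Gliomas release factors such as MIF, IL-6 and TGF-β that favor HLA-DR-low monocytes, and your unconditioned cells, sitting in the same 1% oxygen, tell you that hypoxia alone isn't responsible. Sulforaphane covalently modifies MIF, activates Nrf2 and dampens STAT3 and NF-κB signaling, so it could act on either the tumor signal or the cell's response to it. This experiment wouldn't separate those routes.

Could the drug simply be killing the cells? You're measuring a fraction, so losing both populations equally would leave it at 40%. Death would have to be selective. Starting from 40 negative and 60 positive cells, you would need to get down to about 7 negative cells while keeping all 60 positives. That means removing over 80% of one subset and sparing the other. Yet 5–10 μM is generally a signaling dose for primary monocytes, with substantial killing expected at higher concentrations. Serum-free medium may narrow that margin, but your cells are dense and nondividing, and stressed or dying monocytes tend to lose HLA-DR, which would work against your trend. Toxicity is therefore an unlikely explanation, and the usual live-cell gate and harvest counts would reveal a loss of that size.

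So go ahead, keeping the vehicle concentration and HLA-DR gate the same across conditions and comparing doses within each donor. If all four follow that pattern, you can say that sulforaphane limits the glioma-induced development of CD14+/HLA-DR− cells, bringing them close to baseline at 10 μM.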